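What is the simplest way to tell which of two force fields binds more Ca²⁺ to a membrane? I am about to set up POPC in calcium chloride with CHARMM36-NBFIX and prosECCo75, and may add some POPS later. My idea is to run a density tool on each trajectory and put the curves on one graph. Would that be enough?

No. On POPC your curves will look much the same, yet NBFIX binds far less calcium.

Use a distance selection, updated every frame, that picks Ca²⁺ within 0.325 nm of any phosphate or carbonyl oxygen. Graph the mean number selected per lipid versus bulk concentration, taken well clear of the membrane.

Once you add POPS, put its carboxylate oxygens in the selection too, and don't presume that NBFIX still binds more weakly or briefly. For each composition, pick the stronger binder from those counts at the same bulk concentration.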